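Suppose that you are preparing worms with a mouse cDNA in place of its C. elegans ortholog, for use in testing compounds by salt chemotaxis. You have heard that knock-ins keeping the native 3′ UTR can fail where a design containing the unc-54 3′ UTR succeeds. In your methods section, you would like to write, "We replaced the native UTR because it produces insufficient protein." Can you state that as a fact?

1. Remove the causal claim. Low protein output from the native UTR is only one possibility. GFP::T2A or the retained cassette in the successful design might aid expression, or the loxP scar left by cassette removal might hinder it.

2. Say where the effect is known. Human PTEN replacing daf-18 can fail despite correct insertion and transcription, yet rescue at least partly in the alternative design. Your mouse gene needs its own check.

3. Use the native promoter, GFP::T2A, in-frame cDNA with a stop codon, unc-54 3′ UTR and retained selection cassette together. A UTR exchange alone might miss whatever matters.

4. Establish rescue by the reference cDNA beside wild type and a matched null on the same day. Compound tests aimed at the mouse protein depend on its contributing to the behavior.

5. Give precedent as your reason, since that is what you have. Write, "We adopted the complete layout that supports rescue by human PTEN at daf-18, because the element responsible is unknown."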